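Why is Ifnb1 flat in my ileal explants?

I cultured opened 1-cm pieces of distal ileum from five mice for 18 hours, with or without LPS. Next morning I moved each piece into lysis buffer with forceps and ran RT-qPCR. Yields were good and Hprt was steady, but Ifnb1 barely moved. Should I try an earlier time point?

Your forceps transfer left the medium behind. Villi detach overnight and can carry the entire detectable response, while the wall still supplies plenty of RNA and Hprt.

Repeat at 18 hours. Pair treated and control pieces within each mouse by whether they bear a Peyer's patch, because villi from patch-bearing pieces can respond more strongly. Pool each well's medium with cold PBS rinses of tissue and well, and try spinning at 500 × g for five minutes at 4 °C. Lyse the pellet immediately and assay it separately. Try earlier times if both fractions stay flat.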